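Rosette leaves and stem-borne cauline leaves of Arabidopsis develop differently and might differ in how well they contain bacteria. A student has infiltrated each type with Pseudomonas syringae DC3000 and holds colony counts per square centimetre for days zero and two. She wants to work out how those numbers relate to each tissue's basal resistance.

Add an existing coronatine-deficient mutant, infiltrated in parallel with its parent. A simple model shows why.

Write the final log₁₀ count as L = S + G − R, where S is the starting log count, G is unrestricted growth and R is growth prevented by defense. Suppose coronatine leaves only a fraction f of that defense effective. The wild type then gives L = S + G − fR.

For tissues A and B with matching S and G, subtraction gives:

D(mutant) = L(A) − L(B) = R(B) − R(A)

D(wild type) = f × [R(B) − R(A)]

When f is small, wild-type counts converge despite unequal resistance. This would explain why young and mature rosette leaves can support equal wild-type growth while the mutant favors young ones. Suppression of salicylic acid defenses is the probable mechanism, but remains unproven.

She should therefore verify starting counts, estimate both D values at 48 hours with confidence intervals, and rely chiefly on the mutant. Laboratories disagree about the age pattern, and cauline leaves are an extrapolation, so she should check for masking by testing the tissue × strain interaction.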